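When you simulate urea crystals, you might expect LigParGen's "OPLS-AA" parameters to behave like tabulated OPLS-AA, at worst giving lattice errors or the wrong polymorph. They are effectively different force fields. With LigParGen parameters, the ambient crystal, form I, can collapse into a dense amorphous solid at 300 K and 1 atm, although the evidence is a single, visually assessed case. In the trajectory, you see the ordered packing give way to jumbled molecules that stay stuck in place.

Quick checks can miss this failure. The minimized cell lengths can fall within a few percent of experiment, and even the collapsed solid can have a cohesive energy close to the experimental crystal value. That agreement means nothing once the lattice is gone.

The starting structure matters. From high-pressure form IV, the same model can settle into a different crystal, roughly 20 kJ/mol lower in potential energy than the amorphous solid. Solutions can go wrong too. In SPC/E water, the density can be roughly 10% too high at 50% urea by mass, and diffusion can nearly stop in supersaturated solutions.

The likely reason is that LigParGen's much stronger partial charges overbind urea. However, it also has different carbon Lennard-Jones parameters and one additional angle term, so replace the whole parameter set rather than only the charges.

For urea, use tabulated OPLS-AA or GAFF-D3, the urea-optimized GAFF with RESP-D3 charges. Tabulated OPLS-AA gives form I from either starting structure and keeps solution density within about 5%, although it overestimates diffusion. GAFF-D3 keeps form I and matches cohesive energy and diffusion better, but form IV also persists at 300 K with nearly the same energy. Both overestimate crystal density.

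LigParGen has worked for other small organic molecules and remains a reasonable source of candidate parameters. Whether this collapse extends to other hydrogen-bonded crystals or other LigParGen charge settings isn't established, so check your own system.

Start by validating with both crystal dynamics and solution simulations. Run the experimental crystal for about 10 ns at ambient conditions with both generated and tabulated parameters, letting each axis scale independently. Inspect the packing: a passing model keeps the experimental arrangement, with cell lengths fluctuating around steady values near experiment. For urea form I, a and b should be equal on average. If both models fail, check your setup and try another force field. For each model that passes, compare solution density and diffusion with experiment, and choose one that matches the properties you need in both phases.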